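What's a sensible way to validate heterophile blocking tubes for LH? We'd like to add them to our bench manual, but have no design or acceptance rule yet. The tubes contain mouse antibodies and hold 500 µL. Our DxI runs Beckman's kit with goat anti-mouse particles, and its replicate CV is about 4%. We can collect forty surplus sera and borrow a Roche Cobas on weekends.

Best answer: You would be introducing an ingredient that one of the assay's reagents is made to grab. In that circumstance the treatment can alter readings with no interference present, so validation must establish that it leaves clean samples alone.

For you, the likely trouble is mouse blocker meeting anti-mouse particles, although that mechanism hasn't been proved. The resulting errors are upward and sporadic. A single control or a reassuring median could pass the tubes, and patients would later receive grossly inflated results.

Design around the known behaviour of Beckman LH: most sera barely respond, while a substantial minority leap 2- to 40-fold, though the same treated sera are stable on Roche.

Split all forty, including several known to be interference-free, and measure treated and untreated portions on both machines. Use the untreated pairs to estimate platform bias. Plot each treated/untreated ratio on a log axis, and report the median, range and fractions that doubled or halved. Flag changes beyond 2.8 × CV, about 11% for you. Don't accept the tubes just because a Wilcoxon test is nonsignificant.

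If clean sera rise only on the DxI, the tubes fail. Your manual should send suspicious samples to the Cobas untreated, and forbid reporting such rises as corrected LH.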